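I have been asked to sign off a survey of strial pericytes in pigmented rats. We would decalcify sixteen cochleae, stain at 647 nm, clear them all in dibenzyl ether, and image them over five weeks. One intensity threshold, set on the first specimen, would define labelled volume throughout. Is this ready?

That threshold assumes that unlabelled tissue stays equally bright through weeks of chemical exposure. Yet processing can change a material's own emission, and the change is then booked as signal. I remember that tissue matrix dims when crosslinking reagents are added, possibly by oxidation, so that a starting baseline understates the reaction.

My drift could run upward, pushing bare stria over the threshold and exaggerating pericyte volume. In pigmented mice, the stria gains nonspecific fluorescence after one to two weeks in dibenzyl ether, at 647 and especially 790 nm. It can beat real staining, regardless of dye stability. With the mechanism unknown, I can only suspect it in rats.

I'll ask for small batches, each incubated without rocking and imaged within a week of clearing. I'll also keep cochleae lacking primary antibody in the solvent and image them weekly at fixed settings. If their striae brighten, that sets our storage limit. Should batching prove impossible, I'll pilot ethyl cinnamate, checking both its stability in rat tissue and whether pericytes show through the pigment.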